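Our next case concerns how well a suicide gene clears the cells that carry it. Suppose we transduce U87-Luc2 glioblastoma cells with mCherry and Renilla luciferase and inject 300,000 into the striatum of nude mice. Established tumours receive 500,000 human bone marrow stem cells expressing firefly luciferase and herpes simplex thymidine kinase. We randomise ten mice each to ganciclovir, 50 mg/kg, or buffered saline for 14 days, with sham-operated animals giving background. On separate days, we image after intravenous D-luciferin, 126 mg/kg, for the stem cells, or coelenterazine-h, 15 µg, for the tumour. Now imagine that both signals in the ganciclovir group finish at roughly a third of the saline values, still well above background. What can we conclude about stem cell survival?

Let's list what can glow with each substrate. We might worry that the tumour's Renilla luciferase lights up with D-luciferin, but it uses different chemistry and does not appreciably oxidise that substrate. With imaging on separate days, leftover coelenterazine signal is negligible too.

Now we look at the starting cell line. U87-Luc2 already expresses firefly luciferase, because Luc2 is a codon-optimised firefly gene. Adding mCherry and Renilla does not remove it. So coelenterazine reports the tumour, while D-luciferin reports tumour plus stem cells at the same site. Sham surgery gives us no measure of that tumour contribution.

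Is it large enough to matter? We implanted 300,000 cells engineered to be bright and let them multiply for weeks, whereas marrow stem cells generally dwindle after grafting. The tumour could easily supply nearly all the final firefly light in both groups. If ganciclovir reduces tumour burden to a third through bystander killing, both signals will fall to a third even if every stem cell dies. The matching reductions fit that explanation well, although they do not prove it.

We therefore cannot infer that a third of the stem cells survived, or that any did. The Renilla result supports reduced tumour burden, and the remaining firefly signal is most likely mainly tumour. To measure clearance, we should repeat with firefly-negative U87 cells carrying Renilla, including a tumour-only group imaged with D-luciferin. In the existing brains, we can look for surviving stem cells by staining for the viral thymidine kinase, supported by PCR for its gene.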